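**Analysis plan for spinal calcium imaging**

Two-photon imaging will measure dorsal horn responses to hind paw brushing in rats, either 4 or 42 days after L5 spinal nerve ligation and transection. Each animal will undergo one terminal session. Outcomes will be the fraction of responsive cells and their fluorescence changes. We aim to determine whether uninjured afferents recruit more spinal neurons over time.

The primary comparison will use images acquired after verified interruption of L5. This nerve can regenerate around its ligature, conducting from the sciatic nerve by two weeks and reaching the paw by three to four. At an upper rate of 4 mm/day, a 104 mm path takes 26 days, so a simple comparison of our groups could mistake reinnervation for recruitment by spared fibers.

In both groups, we will acquire baseline images and inspect the ligature ventrally under a dissecting microscope for translucent or white strands. We will then free the stump, cut it and all regrowth at the initial lesion, and image the same cells again.

Afterward, we will record from centrally cut filaments, 30–50 µm thick, throughout most of the L5 dorsal root. Any response to sciatic stimulation will exclude that animal from the primary comparison, whatever the knot's condition.

Paired changes will be reported separately. They will not be equated with regenerated input, because cutting can also remove spontaneous L5 activity that influences dorsal horn excitability.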